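# Dating a phylogeny when the root is unknown

When you date a tree from sampling dates, as in pathogen genomics, letting root-to-tip regression choose the root can spoil the fit even with the correct clock model. On simulated strict-clock trees from constant-size populations, TreeTime and ape's rtt followed by node.dating fail diagnostics roughly 20-40% of the time when they must find the root. You could then wrongly blame the clock.

## Why it happens

The excess failures occur because these pipelines misplace the root. Supplying the true root removes the excess, while supplying the true rate does not. One possible explanation for the misplacement is that regression ignores shared ancestry. Alternatively, the fault may lie in these two implementations or their settings.

## What to do

1. Date with BactDating, treedater or LSD, and let the tool find the root. Under the same conditions, expect failures at chance level, about 5% or less. These packages differ from the regression pipelines in root search, dating algorithm and implementation, so adopt one whole before varying its parts.

2. Run posterior predictive and residual checks, available in DiagnoDating. Test residuals on posterior or pseudo-posterior trees, since point estimates can be falsely rejected.

3. To check an existing regression-rooted analysis, repeat it with the same tool and settings, fixing a root from an outgroup or one of those three packages. Compare root positions, diagnostics and key dates.

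4. If only the regression root fails, rooting is the likely problem. To keep your tool, the alternative root is the first thing to try. If both fail, the root could still be wrong, but also examine the clock model, recombination, population structure and temporal signal.

## How far this reaches

These rates apply to trees of about 100 tips sampled over a decade, at ten substitutions per year, without tree-building error. Don't assume that they carry over to real data, relaxed clocks, or structured or growing populations. They describe diagnostic failures rather than date errors: a misplaced root might barely move your dates, and passing does not prove them correct.

In simulated populations whose subgroups are sampled in different years, even BactDating with the correct clock model can date the root decades too recently, with only the residual check flagging it.

## When the usual approach is right

Given the correct root on the constant-size trees, TreeTime and node.dating pass about as often as the other tools, even when estimating the rate themselves.

## The decision

If you know the root, supply it and keep your tool. Otherwise, use BactDating, treedater or LSD. Either way, run both checks.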